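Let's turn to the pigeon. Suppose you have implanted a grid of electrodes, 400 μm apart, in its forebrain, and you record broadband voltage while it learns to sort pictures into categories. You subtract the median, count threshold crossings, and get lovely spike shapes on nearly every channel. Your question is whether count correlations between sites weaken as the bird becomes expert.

Now imagine a brief dip in background voltage under one corner of the grid. The median barely moves, but several electrodes cross threshold together, and each saves something that looks like a spike. If a tenth of your events are shared artifacts, independent Poisson-like sites will show a correlation near 0.1. Should that background change over training, you might call it learning.

So you whiten across electrodes, and only then threshold. Call your high-passed, median-subtracted voltage X. Write its covariance as EΛEᵀ and multiply X by W = E(Λ + εI)^(−1/2)Eᵀ. The little ε stops you dividing by zero, and each output still belongs to its own electrode. Next, mark everything beyond three sigma. Return to X, measure the covariance without those moments, and make W again, because it is the background you want to decorrelate. Apply that to the whole recording and start detecting at minus six background sigmas.

This hasn't been widely validated, so check your bird's data. Excess coincidences within half a millisecond should mostly vanish, while firing rates and spike shapes mostly survive.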